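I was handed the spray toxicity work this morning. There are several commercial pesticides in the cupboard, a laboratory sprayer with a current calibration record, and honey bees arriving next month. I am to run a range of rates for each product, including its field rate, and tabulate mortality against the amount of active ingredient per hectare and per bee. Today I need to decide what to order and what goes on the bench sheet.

My first instinct is to work out the weighings from the labels. But what would tell me if a label were wrong? The balance sees only product, and the calibration sees only liquid. All my doses would slide by the same proportion, and I would still get a convincing curve. Low content would give false reassurance, and high content a false alarm.

I should allow for errors of around a tenth, occasionally a quarter or a third. The evidence is too slim to supply a correction factor, so booking the analyst comes first, sealed packs included.

I will order certified standards and submit three representative portions per pack for validated chromatography. I want acceptable recovery, agreeing replicates and a repeat of any odd result.

The bench sheet will calculate grams of product as 1000 × target rate (g/ha) × batch volume (L), divided by both deposit (L/ha) and assayed content (g/kg). Suppose I want 90 g/ha from half a litre at 200 L/ha. A label of 300 g/kg calls for 0.75 g, but an assay of 250 would raise that to 0.90 g.

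Mixtures can settle, degrade or be made up wrongly, so I will take a stirred sample for analysis at every loading. I also need tared discs to spray and weigh immediately before, midway through and after each series, converting at 100 L/ha per µL/cm².

My table will use analysed concentration times measured deposit, and I must check that this reaches each field rate. Multiplying those g/ha by 10 and by 1.05 cm² estimates ng/bee for anaesthetised workers sprayed from one side. That area differs among products, so I will freeze spare bees immediately after spraying for residue analysis.

If there is a queue, I will freeze aliquots beside spiked stability controls and correct afterwards. If nobody can analyse them, I will request lot certificates, add a higher rate and mark everything nominal.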